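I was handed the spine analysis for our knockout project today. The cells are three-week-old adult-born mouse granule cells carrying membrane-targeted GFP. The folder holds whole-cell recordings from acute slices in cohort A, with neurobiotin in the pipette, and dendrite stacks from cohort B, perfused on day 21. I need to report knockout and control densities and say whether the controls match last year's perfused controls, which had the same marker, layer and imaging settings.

Neurobiotin and cells this young make me want to check where the images came from. Immature granule cells that go through live slicing, patching and filling before fixation can end up around 45% short of the perfused density, however good the signal. The extra spines seen in CA1 slices would be no reassurance. With that material I would lean on the knockout-to-control ratio and avoid a direct comparison with last year's numbers.

But all my stacks are from cohort B. Those neurons were fixed in the animal and never met a patch pipette. Cohort A contributes only electrical recordings. Last year's controls were perfused too, so I have nothing to rescale.

I will code the files to hide genotype, check that GFP brightness is similar across groups, and calculate spines per micrometer of traced dendrite. After averaging to one value per mouse, I will report the group means and their absolute difference with a confidence interval. Then I will compare this year's controls directly with last year's.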